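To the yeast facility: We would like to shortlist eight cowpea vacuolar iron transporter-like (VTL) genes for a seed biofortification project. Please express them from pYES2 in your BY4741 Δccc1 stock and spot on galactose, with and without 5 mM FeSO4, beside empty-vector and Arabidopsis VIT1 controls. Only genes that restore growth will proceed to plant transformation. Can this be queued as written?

Thanks for the request. General toxicity from overexpression is a common concern, but your plates without added iron would reveal it.

Our hesitation is that one laboratory strain would act as gatekeeper for genes meant to work elsewhere. A screen passes only what its host can display, so peculiarities of that host get mistaken for defects in the candidates.

Our BY4741 stock could shorten your list unfairly. Some VTLs are negative in it despite rescuing in DY150, a W303 derivative. The evidence is slim and the difference unexplained, but a useful gene might never reach your plants.

Please amend the order to DY150 Δccc1, which we will request along with its parent. We would run all eight genes and the controls in that background, keep your medium, and count even partial improvement over the empty-vector mutant. If you want an early look in BY4741, its positives can advance, but keep every negative on the list until we have retested it in DY150.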